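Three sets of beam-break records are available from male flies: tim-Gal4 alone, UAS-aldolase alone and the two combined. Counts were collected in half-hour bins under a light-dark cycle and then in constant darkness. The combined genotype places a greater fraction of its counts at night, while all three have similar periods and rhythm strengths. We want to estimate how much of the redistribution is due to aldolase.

Start with one fly whose mean day and night activities are D and N. Its index, I = (D − N)/(D + N), is unchanged if both activities double, so it measures allocation. Inspect D and N too, since the ratio hides which changed.

Now write a genotype's mean index as an approximate sum. Let b be the baseline, g the driver's contribution, u the UAS insertion's, e the effect of making a driven protein and s the effect peculiar to aldolase.

Driver only: I = b + g

UAS only: I = b + u

Driven aldolase: I = b + g + u + e + s

The terms e and s occur only together. Even with g and u negligible, parental comparisons estimate e + s, and more flies merely sharpen that sum. We cannot assume e is zero, because unrelated proteins expressed with tim-Gal4 can shift the index while period and rhythm strength remain normal. The whole difference could be e.

Separating them requires a genotype that has e without s:

Driven unrelated protein: I = b + g + u′ + e′

Subtracting this from driven aldolase leaves s + (u − u′) + (e − e′). The procedure follows from controlling those brackets.

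1. To minimize the first, match background, copy number and, if possible, vector and insertion site. Check what remains by comparing UAS-only lines.
2. Because e′ may vary among proteins, drive two, such as lacZ and luciferase. With aldolase and all outcrossed parents, there are seven genotypes.
3. To share b, record them together, about 32 flies each, for five light-dark days and at least four dark days, analyzing the conditions separately.
4. Estimate e′ from each reporter against its parents. It has no established universal value, and evidence for it covers only males and this driver.
5. Accept a nonzero s only if aldolase consistently differs from both reporters and its parents under ANOVA with Tukey's test. Matching shifts give no evidence of specificity.
6. To assign s to catalysis, include a catalytic mutant, driven and undriven, and require that driven wild type differ from it at comparable protein levels.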